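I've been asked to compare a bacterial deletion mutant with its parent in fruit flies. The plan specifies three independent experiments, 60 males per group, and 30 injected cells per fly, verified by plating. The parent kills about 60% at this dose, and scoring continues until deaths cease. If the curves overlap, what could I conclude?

The obvious worry is unequal inocula, but plating covers that.

I'd also be declaring something intact from a single dose, which misleads when the response is pinned at its maximum. Chemical modification of an ion channel can slow surprisingly little when abundant reagent is diluted, probably because a protein movement sets the pace. Similarly, a fully lethal inoculum can make an impaired mutant look normal.

Here, though, four flies in ten survive the parent. The host isn't being uniformly overwhelmed, so a weaker strain has room to show itself, and fewer cells are unlikely to help.

I'll run the plan as written, with log-rank comparisons. Overlap would argue against a substantial contribution to killing after injection, within the precision of these group sizes.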